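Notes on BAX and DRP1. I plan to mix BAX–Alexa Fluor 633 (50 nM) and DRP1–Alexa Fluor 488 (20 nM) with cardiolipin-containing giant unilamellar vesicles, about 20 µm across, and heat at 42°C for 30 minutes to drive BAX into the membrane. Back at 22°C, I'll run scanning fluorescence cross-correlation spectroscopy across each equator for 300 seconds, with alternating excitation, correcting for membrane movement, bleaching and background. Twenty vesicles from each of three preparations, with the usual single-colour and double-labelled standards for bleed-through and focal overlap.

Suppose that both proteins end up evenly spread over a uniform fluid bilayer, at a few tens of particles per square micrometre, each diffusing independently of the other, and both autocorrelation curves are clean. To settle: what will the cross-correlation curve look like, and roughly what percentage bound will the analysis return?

My first thought is that confining both proteins to one membrane might make them look associated. But cross-correlation measures shared fluctuations. With a focal area of roughly 0.1–0.2 µm², I have a handful of each species in view, and an independent BAX entering tells me nothing about DRP1. Higher density adds chance overlaps, but normalising by the mean intensities removes exactly those.

Could the other ingredients couple the signals? Alexa 633 can stick to lipid, cardiolipin can recruit and cluster both proteins, and heating could aggregate DRP1. These could change how much reaches the membrane, but false binding would require shared domains or aggregates, which the uniform, independent diffusion excludes.

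The vesicle can also drift, and the lasers bleach both dyes, moving the two channels together. Those effects are corrected, and any substantial remainder should distort the autocorrelations, which are clean. Alternating excitation removes nearly all green bleed-through into the red channel.

I therefore expect a flat cross-correlation curve, scattered around zero (or one, depending on convention), beneath two normally decaying autocorrelations. The analysis should return about 0% bound, with roughly a few percent from noise and fitting, comparable to the single-colour background and far below the double-labelled standard.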